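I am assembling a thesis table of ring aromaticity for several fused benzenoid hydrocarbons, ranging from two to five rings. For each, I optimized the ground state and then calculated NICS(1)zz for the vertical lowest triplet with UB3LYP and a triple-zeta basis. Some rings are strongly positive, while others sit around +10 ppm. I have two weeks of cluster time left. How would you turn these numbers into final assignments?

Spend that time on the rings near +10 ppm, which may be nonaromatic. For small acene triplets, expect UB3LYP to overshoot full π-space CASSCF by some 10–30 ppm, even when ⟨S²⟩ looks ideal. Your strongly antiaromatic rings should keep their labels.

1. Up to about fourteen π electrons, run state-optimized CASSCF with gauge-including atomic orbitals (GIAO) in Dalton. Keep your geometries, use 6-311G(d), and activate the entire valence π space to capture nondynamic correlation.
2. Identify T1 from symmetry and dominant configurations, as states can come out misordered. Tabulate the orbital part of −σzz at 1 Å above each ring.
3. For the bigger molecules, pair UB3LYP-GIAO with UHF-GIAO, matching geometry and basis. UHF generally leans toward too little antiaromaticity, so accept the labels they share. Enter modest values on opposite sides of zero as probably nonaromatic, and quote both.
4. Check that isotropic NICS(0) and NICS(1) are small for rings you call nonaromatic.

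Do not shift the whole table by one correction. Little is known about this bias beyond the smallest acenes, and it may fade with size.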